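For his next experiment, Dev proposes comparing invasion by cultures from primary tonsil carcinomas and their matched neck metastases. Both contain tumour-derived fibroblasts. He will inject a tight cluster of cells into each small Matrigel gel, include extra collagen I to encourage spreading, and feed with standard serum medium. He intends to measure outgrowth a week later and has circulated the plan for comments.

Dev's gels are unlikely to reach his endpoint. Added collagen causes crowded head and neck cultures with fibroblasts to pull small gels inward and break them up, usually around the fifth day. Simply deleting it would leave him with small, non-invasive tumoroids, so the medium must change too.

He should cast Matrigel alone at 4 mg/mL, spot the cells on its surface, and feed with half complete endothelial growth medium and half medium conditioned by cancer-associated fibroblasts. That combination delivers a week of invasive growth without losing the gel. Approve the plan with those changes.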